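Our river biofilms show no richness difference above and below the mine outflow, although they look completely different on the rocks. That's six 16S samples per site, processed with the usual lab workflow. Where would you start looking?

I'd start with composition. Mine drainage can replace sensitive organisms with tolerant ones while leaving the number of taxa unchanged. Plot the dominant families and a Bray-Curtis ordination, then run PERMANOVA with a dispersion check. Clear separation would largely resolve the puzzle, especially with iron oxidisers such as Gallionella downstream.

Next, check what the usual workflow does to rare sequences. Retained errors can swamp a richness difference, while harsh filtering can erase one. A mock, if you ran one, is the quickest test for errors, but an even mock can look perfect at a cutoff that strips rare biofilm taxa. So compare the sites at equal depth with a mild filter, say 0.005% of total reads, and at cutoffs either side. If the mock is several-fold too rich, you have none, or the workflow uses QIIME 1 uclust, check for chimeras and contamination and reprocess with DADA2. Look at the confidence interval too, since six samples per site can miss a moderate difference.

If composition is also similar, the visible contrast may come from algae, biomass or mineral coating. Check the chloroplast fraction before filtering for a rough clue, then put fresh scrapings under a microscope to look for diatoms, filaments and ochre. Chlorophyll a and ash-free dry mass from a measured area will quantify the difference, with diatom counts or 18S sequencing as the follow-up.

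If you go back, measure pH, conductivity and dissolved metals, and sample several reaches with similar light and flow. Six rocks at one site describe that site, so extra reaches help tie any change to the outflow.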